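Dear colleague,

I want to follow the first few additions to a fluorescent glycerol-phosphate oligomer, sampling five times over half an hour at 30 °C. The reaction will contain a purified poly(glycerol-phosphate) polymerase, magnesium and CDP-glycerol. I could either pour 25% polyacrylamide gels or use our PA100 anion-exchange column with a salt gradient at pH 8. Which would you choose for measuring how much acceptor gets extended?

Reply:

You would be telling product from starting material by position alone, and that can go wrong if two changes pull in opposite directions. It happens with polymerases that alternate galactose and glycerol-phosphate. The sugar shortens retention and the charged unit lengthens it, so several repeats can be added while the peak barely moves.

Your enzyme builds a homopolymer, however. Every residue brings another negative charge, and no neutral sugar is added to counter it. These chains elute progressively later as they grow.

Take the column, which gives you areas directly. Inject a time-zero sample to locate the acceptor, run each time point on the same gradient, and divide the summed fluorescence of the later peaks by the total for acceptor and products.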